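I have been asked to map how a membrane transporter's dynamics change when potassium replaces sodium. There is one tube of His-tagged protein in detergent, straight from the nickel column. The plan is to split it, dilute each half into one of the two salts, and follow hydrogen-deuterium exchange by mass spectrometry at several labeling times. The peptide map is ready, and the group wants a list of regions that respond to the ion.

That tube also contains imidazole. Both halves will inherit the same amount, but it cancels only if both states respond equally. In serotonin transporter, imidazole can raise uptake in K+ while doing little in Na+, mimicking flexibility or hiding protection. Replicates would repeat that bias, and a sodium-only control would miss it.

I will first divide the eluate's imidazole and sodium concentrations by the cumulative dilution, at equilibration and at labeling. Even millimolar imidazole cannot be assumed inert. My best course is then to dialyze into each target buffer, keeping detergent and lipids constant, and confirm ligand binding.

If we want to keep simple dilution, I must test exchanged protein in each ion, with and without imidazole added back at carryover levels and matched pH. For each peptide and time, the uptake difference is ΔD = D(K+) − D(Na+), and the bias is ΔD with imidazole minus ΔD without it.

The evidence covers one protein in detergent, so ours may behave differently. My list will include only differences that exceed replicate error without imidazole.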